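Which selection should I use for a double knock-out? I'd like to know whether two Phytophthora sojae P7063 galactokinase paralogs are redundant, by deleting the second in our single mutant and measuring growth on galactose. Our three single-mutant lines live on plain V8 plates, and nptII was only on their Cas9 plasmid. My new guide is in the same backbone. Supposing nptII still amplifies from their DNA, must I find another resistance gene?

Those plain V8 plates matter, because resistance often disappears without drug while the PCR band stays. Find a line with zero growth on 50 μg/ml G418 and no nptII transcript by properly controlled RT-PCR. Even slight growth means plenty of false positives. A P7063 Avr1b-1 knock-out that passes both tests can be selected on G418 again. Your locus may differ, so plate some of the same protoplasts without plasmid and look for colonies only where plasmid went in. If a line passes both tests, use the backbone you have and genotype for the second deletion.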